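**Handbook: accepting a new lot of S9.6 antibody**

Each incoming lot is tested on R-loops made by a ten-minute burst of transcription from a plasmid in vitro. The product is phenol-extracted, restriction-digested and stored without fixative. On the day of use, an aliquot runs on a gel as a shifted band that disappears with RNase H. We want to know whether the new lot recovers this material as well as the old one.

Hybrids at abruptly induced cellular genes may be lost during purification, which calls for crosslinked RNase H1 ChIP. Here the gel shows hybrids present after purification, so standard DRIP is appropriate.

1. Divide one preparation between equal amounts of both lots, so that only the antibody differs.
2. Include RNase H-treated and antibody-free tubes, because these reveal nonspecific recovery.
3. Precipitate, wash and quantify percent input by qPCR in parallel to limit handling differences.
4. Accept the lot if RNase H-sensitive recovery matches within normal replicate scatter, since that indicates equivalent performance.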